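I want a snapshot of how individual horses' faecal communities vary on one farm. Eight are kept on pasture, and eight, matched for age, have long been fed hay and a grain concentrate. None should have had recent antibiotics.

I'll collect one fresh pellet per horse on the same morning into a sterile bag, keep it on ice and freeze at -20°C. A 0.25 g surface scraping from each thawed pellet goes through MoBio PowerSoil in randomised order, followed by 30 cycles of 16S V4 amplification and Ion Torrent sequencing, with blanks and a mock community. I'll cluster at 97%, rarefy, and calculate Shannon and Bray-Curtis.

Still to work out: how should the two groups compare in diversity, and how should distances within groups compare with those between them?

Pasture supplies varied fibre that supports many hindgut fermenters, whereas starch escaping the small intestine favours a narrower set. Long-standing diets should therefore shift composition, by an amount that depends on the grain ration.

Could scraping the surface blur this? Patchiness within a pellet would have to rival the differences between horses. However, digesta are extensively mixed in the colon, 0.25 g holds roughly a billion or more bacteria, and prompt chilling limits surface growth. Rare taxa may fluctuate, but Shannon and Bray-Curtis depend mainly on the commoner ones, and both groups are sampled alike. Scraping should add only a little scatter and is adequate here.

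I expect high Shannon diversity in both groups, probably slightly higher on pasture, with enough overlap that eight per group may not give a significant difference. Composition should be the clearer result. Each horse will have its own profile, but Bray-Curtis distances should be smaller on average within groups than between them.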